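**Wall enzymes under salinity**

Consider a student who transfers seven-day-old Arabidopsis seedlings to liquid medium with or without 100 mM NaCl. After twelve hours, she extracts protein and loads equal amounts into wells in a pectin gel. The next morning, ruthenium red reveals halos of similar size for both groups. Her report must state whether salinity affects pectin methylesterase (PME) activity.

Her plate measures how much activity can be extracted. Both samples now share one ionic environment, so any stimulation that required the surrounding salt has been lost. Because salt appears to act on PME already present, she needs two further measurements.

The first tests the enzyme's direct response. Prepare at least three independent extracts using 500 mM KCl in place of NaCl. Divide each between ordinary gels and gels supplemented with 100 mM NaCl, at 5 µg protein per well in matched buffer volumes. Include boiled extract on both, since additives can alter staining. After a night at 37°C, larger halos with salt indicate stimulation.

The second examines the wall. Boil 2–3 mg of alcohol-insoluble residue twice for an hour in 250 µL water, pool the supernatants, and spot 5 µg sugar on nitrocellulose. Probe for de-esterified pectin with the antibody 2F4, backed by LM18. A stronger signal after salt, reduced by co-treatment with a PME inhibitor, supports activation in the plant, although it identifies neither tissue nor isoform.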